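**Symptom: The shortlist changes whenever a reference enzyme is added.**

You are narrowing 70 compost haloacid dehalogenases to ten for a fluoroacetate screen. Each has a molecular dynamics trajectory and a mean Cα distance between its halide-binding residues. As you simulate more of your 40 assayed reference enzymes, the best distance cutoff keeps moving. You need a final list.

Keeping the tightest pockets is customary, but their dimensions overlap between defluorinators and nondefluorinators, so no cutoff is dependable. Clades are mixed too. Specificity partly reflects remote residues, especially the C-terminal tail.

**Fix:** Abandon the distance filter. Align references and candidates at full length, one-hot encode the nonconstant columns, and fit a random forest to the references' assay outcomes. Provided it predicts held-out clusters well, give about eight slots to varied top scorers. Spend the rest on lower scores, since the classifier's track record is short, and measure fluoride release from all ten.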